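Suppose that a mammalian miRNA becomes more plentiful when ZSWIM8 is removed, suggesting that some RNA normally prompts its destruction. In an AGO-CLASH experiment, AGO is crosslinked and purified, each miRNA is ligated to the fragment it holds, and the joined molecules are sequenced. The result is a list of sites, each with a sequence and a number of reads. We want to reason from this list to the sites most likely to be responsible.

Rank sites by predicted binding energy to the miRNA's 3′ region alone, most negative first. A read requires expression, binding and ligation, all of which ordinary targets achieve, so counts establish little beyond contact. Destruction usually also requires 3′ pairing that reshapes AGO. Therefore, admit only perfect seed matches followed by at most seven consecutive mismatches, with six contiguous pairs in the miRNA's last 13 nucleotides. Selection should preserve both paired segments, so require positive phyloP for each. Practical support for this reasoning is mixed, so test where known triggers fall in your ranking.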